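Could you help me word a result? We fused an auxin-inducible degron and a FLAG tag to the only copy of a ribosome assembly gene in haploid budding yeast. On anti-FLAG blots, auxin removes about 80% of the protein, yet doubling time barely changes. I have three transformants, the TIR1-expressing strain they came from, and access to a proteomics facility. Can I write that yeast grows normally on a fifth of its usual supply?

You cannot say that yet. You have a fifth of what the tagged strain makes, and tagging can raise or lower expression before any auxin is added. Anti-FLAG cannot reveal such a shift, because the starting strain has no tag.

Grow that strain and all three transformants with and without auxin, in at least three biological replicates, and harvest at the same growth phase. Ask the facility for targeted mass spectrometry of native peptides shared by both forms, normalised to stable reference proteins.

Calculate B as untreated tagged over untreated parent, and r as treated tagged over untreated tagged. The fraction of the usual supply is W = B × r. Give uncertainties for all three. With your r of 0.2, a threefold baseline would leave 60% of normal, whereas a halved baseline would leave 10%.

Confirm that auxin leaves the parent's expression and growth alone and that both assays agree on r. Then compare doubling times across all four conditions. Your sentence holds if W is near 0.2 and growth matches the parent's.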